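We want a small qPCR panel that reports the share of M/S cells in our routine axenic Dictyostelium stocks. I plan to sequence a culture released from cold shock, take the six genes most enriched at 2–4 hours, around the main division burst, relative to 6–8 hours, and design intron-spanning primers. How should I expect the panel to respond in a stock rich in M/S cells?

Your selection assumes that RNA collected during an event describes that event, even just after an arrest. But expression can rise and subside before anything shows under the microscope, and a restarting culture may not follow its usual program.

In Dictyostelium the first burst reproduces normal M/S expression poorly, probably an aftereffect of the cold. Your early window contains the 3-hour peak of G2 growth genes, while your reference overlaps the M/S peak. So expect the panel to tend to read backwards, giving lower values in stocks with more M/S cells.

Before ordering primers, select genes from the approach to the second division, about 5–7 hours, against the growth phase at about 3. Treat those hours as provisional and collect hourly out to 10. Choose six that also mark the cytokinesis cluster of unsynchronized cells, climb before the second division, and drop afterward.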